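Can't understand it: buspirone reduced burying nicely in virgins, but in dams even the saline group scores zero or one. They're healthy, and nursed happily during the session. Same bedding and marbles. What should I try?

The pups are very likely the cause. If the dams nursed during the session, their litters were with them, and dams with pups can bury almost nothing, in either a home or a new cage. Move each dam alone to the test cage, let her settle for 30 minutes, then add the marbles and test for as long as you did the virgins. Leave her litter in the home nest, kept warm in another room so she can't hear their ultrasonic calls. Try this with a few saline dams before using more buspirone, and film them with a couple of virgins alongside.

1. If burying returns, the pups were the cause. Run the study that way, keeping separation time, litter size and postpartum day constant and giving virgins the same handling. Report it as burying during pup separation.

2. If dams move normally but still barely dig, lactation itself may be lowering burying. Compare uninjected dams at your current postpartum day with others a couple of weeks after weaning.

3. If they freeze or keep trying to escape, separation or injection stress is more likely. Give them a few days of handling and brief separations, and see whether uninjected dams do better.

Your virgins' results suggest that the bedding, marbles and drug are fine, but pilot the dose in separated dams, whose sensitivity may differ. The current dam data can't tell you whether buspirone works in mothers, because a score of zero or one leaves no room for a reduction. If the baseline stays that low, or the pups must stay, switch to another outcome, such as the elevated plus maze or light-dark box for dams tested alone. Record distance traveled, since buspirone can also reduce activity.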